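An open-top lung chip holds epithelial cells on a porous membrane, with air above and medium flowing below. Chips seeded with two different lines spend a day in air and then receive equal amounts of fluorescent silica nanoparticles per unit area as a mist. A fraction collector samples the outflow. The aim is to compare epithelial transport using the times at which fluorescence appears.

Measure the liquid depth above each line before misting, and recover that liquid separately afterwards. The reason follows from the route a particle takes.

A volume V in µL spread over A cm² stands 10V/A µm deep. Obtain V from unrinsed spare chips, or measure depth confocally when it is below about 10 µm. Mist adds a measured depth m, giving h = 10V/A + m.

A dose D in ng/cm² dispersed through that layer has concentration C = 10D/h in µg/mL. Because the cells control V, equal doses can give concentrations several times apart.

Particles must then reach the cells, and characteristic diffusion time scales with h². Doubling h therefore halves concentration and roughly quadruples that time. Outflow fluorescence combines this stage with epithelial crossing and cannot separate them.

Consequently, stop chips early and late, and quantify two surface rinses, the cells and accumulated outflow as three compartments. Longer retention in deeper liquid, with cumulative passage converging later, suggests a depth effect. This reasoning supplies neither proof nor a validated correction, so vary h, confirm barrier integrity and watch whether arrival shifts.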